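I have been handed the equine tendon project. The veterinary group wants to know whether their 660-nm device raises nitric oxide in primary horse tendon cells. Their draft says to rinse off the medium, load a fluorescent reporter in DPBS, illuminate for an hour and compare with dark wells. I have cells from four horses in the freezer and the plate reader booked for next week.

What will these cells be burning during that hour? The draft supplies nothing, so a flat result could reflect the buffer and say little about the device. Fuel can even set the sign. In retinal epithelium, red light tends to lift the signal by about a seventh with pyruvate, leave it alone without substrate and lower it by about a fifth with succinate. That knowledge covers just one line, probe and wavelength, so I need to check horse cells myself.

My default will be DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. Beside it I'll run unsupplemented DPBS, plus glucose if the vets prefer that, since I can't assume it is equivalent. Every buffer gets foil-covered partners on the same plate.

I'll read straight away and for several hours, keeping raw counts next to 100 × (lit − dark)/dark for each buffer and time. Scavenger wells and lit dye without cells will check specificity. Then I can size the main experiment from the matching buffer. My report will name the fuel and make no claims about intact tendon.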